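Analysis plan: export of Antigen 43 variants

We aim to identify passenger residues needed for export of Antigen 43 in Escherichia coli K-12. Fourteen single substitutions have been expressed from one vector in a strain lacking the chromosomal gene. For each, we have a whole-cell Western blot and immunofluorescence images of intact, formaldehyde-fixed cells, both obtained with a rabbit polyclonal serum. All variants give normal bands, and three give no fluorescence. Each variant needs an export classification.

Variants that stain will be scored as exported. The other three will be entered as "not detected by this antibody". One substitution can eliminate polyclonal staining of an exported, functional passenger, apparently by changing its conformation. Blotting unfolds the protein, so normal bands cannot establish that its epitopes are accessible on cells.

Classification will rest on two tests independent of that accessibility.

First, intact, unfixed cells (10^9/mL) will receive 20 µg/mL proteinase K at 37°C, for a time that removes wild-type passenger but spares a protease-sensitive periplasmic control. Stopped digests will be blotted beside untreated cells.

Second, we will insert triple FLAG near each passenger's C terminus, away from the substitution, confirm unchanged expression, and co-stain for tag and passenger. Controls will be tagged wild-type, untagged and export-defective constructs in the same strain.

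Exposure in either test, preferably both, will count as export. A defect will require an expressed protein that resists digestion until cells are permeabilized, lacks surface tag staining and is not released into the medium. Conflicting results will remain unresolved.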